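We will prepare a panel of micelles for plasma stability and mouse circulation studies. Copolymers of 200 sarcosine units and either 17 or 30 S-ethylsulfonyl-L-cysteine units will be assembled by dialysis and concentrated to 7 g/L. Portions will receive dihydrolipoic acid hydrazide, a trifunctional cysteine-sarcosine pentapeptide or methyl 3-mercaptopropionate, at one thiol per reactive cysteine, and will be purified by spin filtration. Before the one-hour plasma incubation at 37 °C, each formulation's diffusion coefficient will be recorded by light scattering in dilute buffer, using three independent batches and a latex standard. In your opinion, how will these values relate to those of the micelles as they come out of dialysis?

The detail that stands out is that methyl 3-mercaptopropionate has only one thiol. It caps the reactive cysteines without joining chains, whereas the other two reagents form covalent networks. The capped micelles therefore remain held together by physical association alone, and one might wonder whether they will swell or come apart when diluted for light scattering.

For that to happen, capping would have to make the core block much more water-soluble. Here it replaces an ethylsulfonyl group with a small, uncharged ester-bearing group of similar size, leaving a poorly soluble polycysteine block that still associates through hydrophobic contacts and backbone hydrogen bonds. Such micelles should persist at ordinary light-scattering concentrations in buffer, where there are no plasma proteins to draw chains away.

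Changes in core packing should also have little effect. The polysarcosine block is roughly 14 kDa, against about 3 to 6 kDa for the cysteine block, and its hydrated corona accounts for much of the hydrodynamic size. That corona also keeps neighbouring cores apart at 7 g/L, so cross-linking occurs within existing particles. Spin filtration mainly removes small reagents and by-products.

I expect each formulation's diffusion coefficient to be close to that of its parent micelles after dialysis, probably within roughly 10% at the same temperature and viscosity. The 17-unit and 30-unit polymers may differ from each other, but each should carry the size set during assembly through all three treatments.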